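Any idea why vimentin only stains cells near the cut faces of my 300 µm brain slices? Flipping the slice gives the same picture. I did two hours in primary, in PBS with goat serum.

Your antibody almost certainly isn't reaching the middle. Two hours is too short for 300 µm, and without detergent it mainly enters cells opened by the blade. For the next batch, keep the slices floating and gently rocking throughout.

1. Permeabilise and block overnight at 4 °C in PBS with 0.5% Triton X-100 and 5% goat serum.
2. Incubate in primary for three days at 4 °C in the same buffer, with 0.02% sodium azide. Allow about 500 µl per slice.
3. Wash at least four times for an hour each in PBS with 0.1% Triton.
4. Give the secondary two days at 4 °C, since it has just as far to travel, then wash again.

To check penetration, cut a stained slice across and image the new face. An even signal means the staining worked, and any dimming with depth in your stacks is optical, which clearing will help. A bright rim with a dark core means you need longer, or two to four times more primary, since abundant vimentin can use up antibody near the surface.

If the core stays blank, limit fixation to overnight in 4% paraformaldehyde, or cut at 50 to 100 µm. Your existing slices are worth restaining if you can recover them.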